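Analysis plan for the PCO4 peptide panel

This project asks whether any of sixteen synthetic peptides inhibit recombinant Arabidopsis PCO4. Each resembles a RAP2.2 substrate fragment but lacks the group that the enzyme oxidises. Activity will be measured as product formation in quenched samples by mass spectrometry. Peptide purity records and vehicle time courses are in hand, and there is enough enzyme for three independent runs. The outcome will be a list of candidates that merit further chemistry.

Inhibitor calls will rest on reactions in which candidate and substrate reach the enzyme simultaneously. Customary preincubation is unsuitable for this purpose because prior contact with an unreactive mimic can accelerate PCO4 several-fold, turning apparent inhibition into activation. A time-matched vehicle never contacts the mimic and therefore provides no correction.

1. Two double-strength mixes will be prepared, one containing enzyme, Fe(II) and ascorbate, and the other containing substrate and TCEP.
2. Candidates will enter the substrate mix in the primary arm and the enzyme mix in the secondary arm. Each arm will have its own vehicle and unrelated-peptide controls.
3. The mixes will stand apart for six minutes at 25 °C before equal volumes are combined. Final concentrations at pH 8 will be 0.1 µM PCO4, 20 µM substrate, 200 µM candidate, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP. Enzyme will not be premixed anaerobically with substrate, which can also raise rates.
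4. Formic acid will stop samples at 0, 0.5, 1, 1.5, 2 and 5 minutes. Linear ranges will be chosen per condition, as accelerated reactions deplete substrate earlier.
5. R will be the candidate rate divided by the vehicle rate from the same arm. The arms will never be pooled.
6. A hit will require a primary R below one by more than control scatter, followed by dose-response confirmation with simultaneous addition. Values near one will not exclude binding, because enhancement may persist.
7. A higher secondary R will be reported as possible priming, and a lower one as possible slow inhibition.
8. Enhancement will be judged against unrelated peptides, which can raise rates modestly. Absolute rates will also be compared with freshly diluted enzyme to distinguish activation from protection during the wait.

A lasting conformational change is the proposed cause of priming, but it remains unproven and these measurements will not establish it.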